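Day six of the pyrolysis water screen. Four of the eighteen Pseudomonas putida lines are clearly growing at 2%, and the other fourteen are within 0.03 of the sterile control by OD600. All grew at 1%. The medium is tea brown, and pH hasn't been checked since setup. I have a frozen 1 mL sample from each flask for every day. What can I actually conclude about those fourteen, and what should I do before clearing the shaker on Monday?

You can conclude that those fourteen show no net OD600 increase at 2% after six days under these conditions. They could be dead, alive but inhibited, or still in a long lag. Modest growth could also be hidden if the cells lighten the brown medium, since the sterile control would then subtract too much. That may not happen in pyrolysis water, but check before calling them nongrowers. Their growth limit probably lies between 1% and 2%, provided the inocula were comparable.

Toxicity from aldehydes, phenolics and acids is the likeliest explanation, but low pH could be contributing, since it makes acetic acid much more toxic to P. putida. Before clearing the shaker, I would do the following:

- Measure pH in every flask and the sterile control. The control is the best guide, because growers can raise their own pH. If it is below about 6.5, acidity is a serious suspect.
- Spot 10 µL of neat culture and tenfold dilutions on LB agar, and spread 100 µL of washed cells from each of the fourteen. Do this now so you can read the plates by Monday. Counts well above the inoculum mean growth, similar counts suggest stasis, and much lower counts mean killing.
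- Spin down 1 mL, resuspend in saline and read the OD, treating the sterile control identically to account for precipitate. Compare with the starting cell OD. Read the supernatants against water too, since one paler than the control's means you have underestimated that flask's growth.
- Make glycerol stocks of the four growers and any survivors, streak the growers to check purity, and freeze final supernatants.

Unless the daily samples contain glycerol, don't trust them for viable counts. They are useful for HPLC, starting with day zero and day six against the sterile control. Falling furfural or other aldehydes would suggest that cells are detoxifying the medium and may yet grow. If you can, move flasks with survivors to another shaker for a few more days.

Then retest at 1%, 1.25%, 1.5% and 2% in triplicate, with matched inocula and medium buffered to pH 7. If the color fades, blank each sample with its own supernatant. If the fourteen now grow at 2%, pH or inoculum was probably responsible, unless fading had hidden their growth. If the same four still stand out, you have good evidence of greater tolerance.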